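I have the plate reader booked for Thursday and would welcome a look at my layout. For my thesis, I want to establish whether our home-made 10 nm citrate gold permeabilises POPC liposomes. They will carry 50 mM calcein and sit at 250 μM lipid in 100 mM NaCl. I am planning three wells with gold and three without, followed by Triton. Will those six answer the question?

Make it twelve, repeating your six in 500 mM sucrose with 3 mM citrate and no NaCl. Your kind of gold releases dye quickly from POPC when salt accompanies it, but neither ingredient does much unaccompanied, and your saline blanks cannot expose that.

Gel-filter the whole batch into the sucrose medium before dividing it. Subtract each medium's own blank and normalise to the Triton reading. Expect the gold curve to climb in saline and stay near baseline in sucrose. Plot both in your thesis, captioned "gold in 100 mM NaCl" and "gold in 500 mM sucrose".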